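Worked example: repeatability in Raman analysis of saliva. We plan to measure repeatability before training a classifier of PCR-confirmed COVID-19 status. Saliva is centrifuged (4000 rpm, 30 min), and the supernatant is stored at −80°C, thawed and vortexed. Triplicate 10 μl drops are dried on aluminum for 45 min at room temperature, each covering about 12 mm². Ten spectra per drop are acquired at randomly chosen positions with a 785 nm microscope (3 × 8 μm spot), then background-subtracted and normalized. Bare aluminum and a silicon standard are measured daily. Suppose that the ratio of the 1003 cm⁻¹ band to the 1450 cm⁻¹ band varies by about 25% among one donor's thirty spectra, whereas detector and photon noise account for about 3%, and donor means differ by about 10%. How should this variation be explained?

Start by removing the measurement noise. Independent variances add, so the unexplained variation is √(25² − 3²), or about 24.8%. Noise therefore accounts for under 2% of the variance. Laser power and film thickness largely cancel in a band ratio, and the drops come from the same vortexed liquid, so something must differ between the places being measured.

Could drying have separated the components? As a drop evaporates, outward flow carries protein toward its pinned edge, while salts and small solutes tend to crystallize later in the interior. The 1003 cm⁻¹ band comes mainly from phenylalanine in proteins, with a possible contribution from urea, whereas the 1450 cm⁻¹ band reflects CH bending in proteins, lipids and other organic material. Their ratio can therefore change with local composition, and normalization cannot undo that.

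This would matter little if the laser averaged over the deposit. However, a spot of roughly 24 µm² covers only about one five-hundred-thousandth of the drop, so it can land entirely on the rim, on a crystal or on the film between crystals.

The effect is large enough to matter, since the scatter of single spectra is 2.5 times the variation between donors. Averaging ten independent positions would reduce it to roughly 8%, and thirty to roughly 5%. Longer exposures would barely help.

To confirm the cause, record a line of spectra from edge to center and compare it with repeated readings at one spot. The ratio should change with position but repeat to about 3% in place. Then sample a consistent zone, or average a fixed map, and keep each donor's spectra together when validating the classifier.

The 25% variation is best explained by uneven composition across the dried drop, with each spectrum representing one small patch of the deposit.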